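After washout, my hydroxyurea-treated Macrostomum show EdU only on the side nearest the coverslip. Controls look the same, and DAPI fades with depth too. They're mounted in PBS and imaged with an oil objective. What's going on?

This is most likely an imaging artefact, since the controls and DAPI show the same pattern. Oil has a refractive index of about 1.52 and PBS about 1.33, so spherical aberration dims the signal as you focus deeper, and uncleared tissue adds scattering.

The quickest check is to mount a stained worm between two coverslips and image it from both sides. If the bright side is always the one facing the objective, it's optical. If the same anatomical side stays bright, suspect uneven reagent access. Poor penetration is less likely, as it usually gives a bright rim and dim core.

To fix it, take your existing worms through 25%, 50% and 80% glycerol in PBS, about 15 minutes each, and mount in buffered 80 to 90% glycerol with antifade, or Vectashield. Leave them a few hours to equilibrate. Use a #1.5 coverslip with a thin spacer, and keep the animal close to the glass. A glycerol or silicone objective is the best match, but oil should improve considerably too. If you need to stay in PBS, use a water immersion objective and adjust its correction collar on deep nuclei.

If some fading remains, ramp laser power with depth, identically across groups, and use a far-red azide next time because it scatters less. Acquire one stack from the far side first to check that bleaching isn't contributing. Failing that, use a mountant near 1.52, such as ProLong Glass, or image each half from its own side. Should the core stay dim, permeabilise in 0.5% Triton X-100 for 30 to 60 minutes and repeat the click reaction with fresh mix and rocking.

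Don't judge recovery from hydroxyurea on the current stacks, as they will undercount. Score EdU-positive nuclei as a fraction of all nuclei, over matched depths where DAPI is clear. In controls, you should see the two lateral bands of neoblasts, with essentially no labelling in front of the eyes after a short pulse.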